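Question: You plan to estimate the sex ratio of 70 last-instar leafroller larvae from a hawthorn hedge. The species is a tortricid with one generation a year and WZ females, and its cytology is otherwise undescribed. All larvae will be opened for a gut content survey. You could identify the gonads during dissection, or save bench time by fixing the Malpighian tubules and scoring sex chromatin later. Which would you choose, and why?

Model answer: One method recognises both classes directly, whereas the other infers one class from a blank. A blank is informative only if the marker would have been seen at that point in development. Where markers wane with age, older carriers are counted as non-carriers.

Here the marker is the condensed mass of W copies in polyploid nuclei. If it wanes, females will be recorded as males and the hedge will appear to hold too few of them. This happens in *Lobesia botrana*, whose body is clear in third instars but tiny or absent in large fifth-instar nuclei. In *Cydia pomonella* it stays large, so family membership settles nothing, and loss in this leafroller is only a suspicion.

I would choose the gonads, because a well-stained negative from an unvalidated late stage does not establish a male. I would record testes or ovaries for each larva, keeping doubtful animals in the total as undetermined. To learn whether slides could serve in future, I would blindly score many nuclei from these independently sexed larvae, and accept absence as male only if the known females reliably showed a body.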